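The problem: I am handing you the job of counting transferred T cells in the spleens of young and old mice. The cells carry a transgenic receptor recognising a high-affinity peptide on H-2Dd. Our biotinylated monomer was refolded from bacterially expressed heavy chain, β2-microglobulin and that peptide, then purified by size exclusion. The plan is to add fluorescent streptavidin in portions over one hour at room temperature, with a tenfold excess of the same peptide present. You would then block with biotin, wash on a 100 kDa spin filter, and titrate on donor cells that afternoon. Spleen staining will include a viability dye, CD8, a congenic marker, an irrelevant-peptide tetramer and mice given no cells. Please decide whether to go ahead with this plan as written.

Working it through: Let's ask what could give us a tetramer-positive count, or an age difference in that count, without reflecting the transferred cells. The first thing that comes to mind is that H-2Dd binds certain Ly49 receptors, which I know as a property of this allele. Those receptors occur on NK cells and on a CD8 subset that expands with age, so old spleens could show extra staining that has nothing to do with the transgenic receptor. But those would be host cells, and the congenic marker excludes them. The irrelevant-peptide tetramer and the mice given no cells would also expose that background, along with any host cells that really recognise the peptide. Dead cells, another source of sticky events, are removed by the viability dye.

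Could the reagent itself make us undercount? Class I complexes can fall apart when they lose peptide, but this one binds tightly, has been purified by size, and spends just an hour at room temperature with spare peptide available. Because that peptide is the same one, any exchange leaves the specificity unchanged. Adding streptavidin in portions keeps monomer in excess early on, which favours fully loaded tetramers.

I do wonder about the free peptide reaching the spleen cells, where it might load onto their H-2Dd, stimulate our T cells and pull their receptors off the surface. However, a short peptide passes readily through a 100 kDa filter, as does free biotin, while the tetramer is retained. Washing should leave little behind, and receptor loss would have to be considerable to hide these cells during a brief stain.

That leaves poor biotinylation or losses on the filter, either of which could give a weak reagent. The afternoon titration tests exactly that, on cells with the right receptor, before any experimental spleen is used. And if donor cells later stained more dimly in old hosts, we would see them as congenic-positive, tetramer-dim events instead of mistaking them for missing cells.

Each alternative is either removed by the preparation or visible in the existing controls. I am confident we should go ahead as written.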